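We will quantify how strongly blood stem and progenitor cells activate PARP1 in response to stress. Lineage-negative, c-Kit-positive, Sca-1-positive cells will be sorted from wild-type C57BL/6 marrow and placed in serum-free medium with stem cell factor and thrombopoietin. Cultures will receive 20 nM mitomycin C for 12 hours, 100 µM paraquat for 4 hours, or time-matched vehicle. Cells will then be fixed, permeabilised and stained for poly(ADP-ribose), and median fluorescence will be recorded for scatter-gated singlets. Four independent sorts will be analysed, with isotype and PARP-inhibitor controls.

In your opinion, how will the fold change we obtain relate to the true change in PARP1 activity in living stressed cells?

The stain measures how much poly(ADP-ribose), or PAR, a cell contains at fixation. PARP1 makes most of this polymer after DNA damage, and PARG removes it within minutes. The signal therefore reflects the balance of synthesis and breakdown near the end of treatment. Provided the treatments leave breakdown roughly unchanged, more PAR means more PARP activity.

Could the signal come from dying cells instead? They would have to pass the scatter gate and make up a substantial share of events to move the median far. That is unlikely here. Mitomycin C at 20 nM is a low dose, its crosslinks do most harm during replication, and 12 hours allows little time for death in freshly sorted cells, many of which are not yet cycling. Four hours of 100 µM paraquat is also a short, modest stress, and the cytokines support survival throughout. Scatter gating removes shrunken cells and debris, and a small remaining apoptotic fraction would barely shift the median. The result should describe living cells.

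The size of the ratio depends on the baseline. Resting PAR is low, so autofluorescence and nonspecific binding contribute appreciably to the vehicle signal. As an illustration, a specific signal rising from 100 to 300 on a background of 100 reads as twofold, although PAR has tripled. Your PARP-inhibitor control estimates that background and confirms that the increase depends on PARP. Prompt, identical fixation will limit polymer loss, and each of the four sorts should be compared with its own time-matched vehicle.

I would expect the fold change to be a sound relative measure of PARP activation in living stressed cells, with the correct direction. The raw ratio will probably understate the true change somewhat, and subtracting the inhibitor background will bring it closer. Report it as the fold change in PAR level, since it is not an exact enzyme rate.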